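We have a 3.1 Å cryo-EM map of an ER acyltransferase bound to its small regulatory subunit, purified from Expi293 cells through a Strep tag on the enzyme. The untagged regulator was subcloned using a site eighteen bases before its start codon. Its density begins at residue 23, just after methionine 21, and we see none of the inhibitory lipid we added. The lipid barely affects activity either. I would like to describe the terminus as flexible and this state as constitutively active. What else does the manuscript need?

Your density begins almost exactly at an internal methionine, in a construct that carries inherited bases before the intended start. Such bases may shift initiation downstream. A regulator lacking twenty residues could be the main product, assemble normally and give an excellent map, and the tag on the enzyme would not select against it. Missing density cannot tell you whether residues are mobile or absent, so hold both claims until you have done the following.

1. List the early in-frame methionines and allow 0.11 kDa for each residue lost. A start at position 21 costs about 2.2 kDa.
2. Remove the eighteen bases. Use another restriction site, or amplify with a forward primer made of just a clamp, the cloning site, a Kozak element and the beginning of the coding region.
3. Leave the terminus untagged and retain residue two. Substituting alanine to improve the Kozak context can itself damage regulation.
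4. Build a deliberate truncation starting at methionine 21. Sequence both new plasmids from the promoter through the downstream junction.
5. Purify both complexes and run them beside your cryo-EM sample on a gel that separates 1–2 kDa differences. Full-length regulator should form one band above the truncation. A doublet or a matching band suggests shortening, and the darkest band need not be the right one. Use mass spectrometry or N-terminal sequencing if in doubt.
6. Compare specific activity and lipid dose response for the enzyme alone, the recloned complex, the truncation and your original sample. If a supposedly intact complex acts like both controls, investigate its construct before collecting more images.

The evidence for this effect is limited, downstream initiation is an inferred mechanism, and leader length alone predicts little. Your own comparison will decide. If the original sample matches the truncation and recloning restores inhibition, collect a new dataset. If the original proves intact, flexibility becomes a reasonable interpretation.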